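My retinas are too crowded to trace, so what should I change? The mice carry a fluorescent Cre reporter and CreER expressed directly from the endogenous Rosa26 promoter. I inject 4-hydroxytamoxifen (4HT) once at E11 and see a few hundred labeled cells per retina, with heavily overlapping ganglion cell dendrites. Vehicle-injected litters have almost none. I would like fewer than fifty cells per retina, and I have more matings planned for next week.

Lower the 4HT dose, trying perhaps a third, a tenth and a thirtieth of the present amount, all at E11. Keep vehicle controls, and choose the dose giving the most traceable retinas across several litters. Early scheduling matters when CreER depends on a Tet-responsive promoter, which can lose inducibility unless doxycycline starts around E2–E4. Your CreER comes directly from the Rosa26 promoter, so that problem does not arise and doxycycline would add nothing. With your low background, ordinary titration is the right approach.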